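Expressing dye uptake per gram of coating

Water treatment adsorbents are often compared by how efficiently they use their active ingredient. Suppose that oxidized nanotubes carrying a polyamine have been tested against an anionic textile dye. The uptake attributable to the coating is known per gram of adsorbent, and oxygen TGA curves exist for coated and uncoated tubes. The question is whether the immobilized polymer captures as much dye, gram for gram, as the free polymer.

The verdict depends on the polymer mass in the denominator. TGA can make it two or three times too large, despite blank subtraction, because the support apparently burns early when coated. Fully effective polymer would then look impaired.

Instead, measure nitrogen by CHN analysis in washed, dry adsorbent that has never contacted dye, in uncoated tubes and in the applied polymer. Compute x = (N_adsorbent − N_tubes)/(N_polymer − N_tubes), and divide the uptake by x.

Support for premature burning is limited. Suspect it in your material when the TGA loss far outruns x plus the uncoated tubes' contribution.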